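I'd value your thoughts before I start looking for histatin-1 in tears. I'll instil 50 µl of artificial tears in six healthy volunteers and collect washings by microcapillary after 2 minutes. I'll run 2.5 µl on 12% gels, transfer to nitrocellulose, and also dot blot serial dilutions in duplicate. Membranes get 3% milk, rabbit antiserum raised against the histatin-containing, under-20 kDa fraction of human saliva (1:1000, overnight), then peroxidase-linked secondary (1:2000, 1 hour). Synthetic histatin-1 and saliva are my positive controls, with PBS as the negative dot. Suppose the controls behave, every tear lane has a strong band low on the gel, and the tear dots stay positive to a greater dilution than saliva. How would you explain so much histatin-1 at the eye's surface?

Before reaching for a biological explanation, consider what the rabbit was immunised with. Saliva's under-20 kDa fraction contains lysozyme, cystatins and some lipocalin-1 as well as histatins, so the antiserum probably recognises several of them. Lysozyme and lipocalin-1 are major tear proteins, each at roughly 1–2 mg/ml, far above their salivary levels. Even after your wash dilutes the tears perhaps five- to tenfold, modest reactivity against these proteins could make tears outlast saliva in the dilution series. That background will not cancel between the two fluids.

The gel offers little protection. Histatin-1 is about 5 kDa and runs at or near the front of a conventional 12% gel, where lysozyme, at about 14 kDa, may be poorly separated from it. Lipocalin-1, at about 18 kDa, also runs low, and the dots simply add all reactive proteins together. Synthetic histatin-1 shows that the serum can recognise the peptide, but neither it nor PBS tells you what is being recognised in tears.

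I would attribute the strong signal mainly to lysozyme, possibly with lipocalin-1 and cystatins. Histatin-1 may be present, but these results would establish neither its presence nor its abundance. Before recruiting, test the antiserum against purified lysozyme and lipocalin-1 at tear-equivalent loads, and see whether preabsorption with synthetic histatin-1 removes the tear signal. I expect most of it would remain. Include preimmune serum, secondary-only and artificial-tear controls. For the study itself, use a validated histatin-1-specific antibody with Tris-tricine gels and a 0.2 µm membrane, or preferably targeted mass spectrometry with a labelled standard.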